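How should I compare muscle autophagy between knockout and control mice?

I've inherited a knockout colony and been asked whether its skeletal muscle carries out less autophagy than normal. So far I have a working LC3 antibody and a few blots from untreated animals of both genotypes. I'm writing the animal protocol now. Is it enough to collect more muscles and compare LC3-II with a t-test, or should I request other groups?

You'll need other groups. Extra untreated mice only sharpen your estimate of how much LC3-II is present, and fast and slow recycling can leave identical amounts. Use colchicine to hold up autophagosome turnover and see how much piles up.

Above all, write in a preliminary test of drug against vehicle in fed wild types. Colchicine normally lifts LC3-II in mice that are eating, so you may never need to fast any. Results across labs are mixed, though, and the cause is unsettled, so see it work in your own animals.

Use the same procedure throughout. Inject 0.4 mg/kg or vehicle intraperitoneally, repeat at 24 hours, and take the tibialis anterior at 48. Load plenty of lysate (100 µg per lane has worked) and correct LC3-II for loading.

If you get a convincing increase, run four fed groups, covering both genotypes with and without drug. Calculate numbers from your preliminary variance, because five apiece only catches big effects.

If you don't, leave the dose alone, since even 0.6 mg/kg can be lethal. Add four equivalent groups whose food is removed during treatment. Do that too if you care about induced flux. Get specific approval, as a 48-hour fast can cost around 20% of body weight and hit humane endpoints. Keep water available, watch the mice closely, and find the shortest fast that gives accumulation. This has been done in four- to five-month-old males, and weaker animals may not cope.

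Blot the genotypes side by side. Flux is the drug mean minus the vehicle mean for each genotype and diet, and your test is the genotype-by-colchicine interaction within each diet. Back up a difference with electron microscopy vesicle counts, and check transcription with LC3 mRNA. Fasting can raise p62, so don't trust that alone.

Finally, a fasted difference demonstrates only altered induced flux. With unresponsive fed controls, call basal flux unresolved and consider myotubes given 200 nM bafilomycin A1 for 3.5 hours.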